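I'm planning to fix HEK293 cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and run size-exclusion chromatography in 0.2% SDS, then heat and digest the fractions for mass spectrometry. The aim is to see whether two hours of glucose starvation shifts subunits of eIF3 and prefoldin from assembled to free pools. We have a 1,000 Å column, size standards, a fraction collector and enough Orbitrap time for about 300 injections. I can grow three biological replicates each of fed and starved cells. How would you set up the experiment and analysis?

In SDS, a subunit stays with its complex only if formaldehyde has tied it there, so the apparent free pool includes assembled protein that escaped crosslinking. That matters little when cataloguing complexes, but comparing conditions requires similar capture in both. Starvation could change cytosolic pH or metabolites enough to alter crosslinking and mimic disassembly. With buffered 6% formaldehyde for 30 minutes, I would expect a small effect, and your fractions will already contain stable complexes that can reveal it.

Heavy fixation could also trap eIF3 on polysomes in material too large to extract. Starvation causes ribosome runoff, so improved recovery or movement out of the void could look like remodeling. This is the more plausible trap, because the free percentage can change simply through its denominator. Resolution is less troubling: eIF3 at roughly 800 kDa should separate from most of its subunits, and prefoldin at roughly 90 kDa should be distinguishable from its 14 to 23 kDa monomers, although those peaks may overlap. Crosslink reversal should be slow at 37 °C, with the later heating doing that job deliberately.

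Go ahead with the chemistry as planned, processing fed and starved cultures as three matched pairs. Collect 40 fractions per sample from the void through the small monomers, using 240 injections, and spend some of the remainder on each sample's unfractionated extract and heat-reversed pellet to check recovery. For each subunit, calculate the monomer region's share of total signal and compare paired differences, treating cultures as the replicates. Make the same calculation for the 20S proteasome and CCT as crosslinking references. Call a shift toward the free pool when it appears in all three pairs, exceeds the reference changes and cannot be explained by recovery.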